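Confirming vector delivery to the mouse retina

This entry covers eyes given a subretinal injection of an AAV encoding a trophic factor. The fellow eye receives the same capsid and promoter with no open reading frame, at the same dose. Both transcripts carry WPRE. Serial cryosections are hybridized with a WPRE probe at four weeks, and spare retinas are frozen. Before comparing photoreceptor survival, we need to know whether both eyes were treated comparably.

1. Expect faint dots in control eyes and filled cells in treated eyes. RNA without a reading frame probably stays nuclear or decays faster, so brightness can make good delivery look poor.
2. Outline the territory containing labeled cells, including those with isolated dots, and divide by total target area. Compare this coverage, because it depends less on cell filling.
3. Measure vector DNA in the spare retinas, since it bypasses RNA handling.
4. Confirm the pattern in pilot sections with a nuclear counterstain, because the supporting evidence is thin and comes from brain.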